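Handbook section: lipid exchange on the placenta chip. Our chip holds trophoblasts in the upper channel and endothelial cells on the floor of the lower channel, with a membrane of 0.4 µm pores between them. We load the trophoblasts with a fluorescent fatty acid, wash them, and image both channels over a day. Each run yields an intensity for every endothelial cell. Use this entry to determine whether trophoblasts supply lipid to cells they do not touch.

1. Alongside every chip experiment, incubate labeled, washed trophoblasts in dye-free medium for about 24 hours. You need a membrane-free route because the chip's pores may retain large vesicles or lipid droplets, hiding real transfer.
2. Spin this conditioned medium at 300 × g for five minutes, keep any floating lipid, and check microscopically that no cells remain. Do not filter, freeze or spin harder, since large carriers could be lost.
3. Apply it to endothelial cells at the chip's donor-to-recipient ratio, so that doses are comparable. Image at 6 and 24 hours.
4. Test a 0.4 µm filtered portion too, which isolates filtration from flow and timing. The fraction lost is 1 − (filtered signal / unfiltered signal), after background subtraction.
5. Check the final wash for carryover, confocal stacks for internalization, and filtered albumin-bound probe for adsorption.
6. Accept controlled uptake by either route as contact-independent transfer. Uptake from unfiltered medium alone suggests large carriers. Evidence for that explanation is thin, so isolate and image the particles before naming them.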